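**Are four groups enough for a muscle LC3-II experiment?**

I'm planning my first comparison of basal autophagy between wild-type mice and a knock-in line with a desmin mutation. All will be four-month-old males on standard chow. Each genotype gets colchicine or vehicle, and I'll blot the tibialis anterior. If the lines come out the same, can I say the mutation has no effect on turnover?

Similar results only support similar turnover if colchicine actually increased LC3-II. Flux is the treated level minus the vehicle level, so two nonresponding lines leave your question unanswered.

Your four groups will likely be enough, because fed mice typically respond. Published results do conflict between labs, though, so try your own fed wild types first. Use 0.4 mg/kg intraperitoneally, daily for two days, against vehicle, with a loading control and an LC3-II-positive sample on the gel. If you see a convincing increase, carry on as planned.

If you don't, rule out a faulty or insensitive blot, dosing errors and too few mice. Please don't go up to 0.6 mg/kg, which can kill them.

When a sound pilot still shows nothing, basal flux remains unresolved. Withholding food during treatment produces accumulation in mice like yours, but they lose a lot of weight. Get specific ethical approval, provide water, monitor against humane endpoints and use the shortest effective fast. Then add fasted drug and vehicle groups for both lines, and report that comparison as induced flux.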